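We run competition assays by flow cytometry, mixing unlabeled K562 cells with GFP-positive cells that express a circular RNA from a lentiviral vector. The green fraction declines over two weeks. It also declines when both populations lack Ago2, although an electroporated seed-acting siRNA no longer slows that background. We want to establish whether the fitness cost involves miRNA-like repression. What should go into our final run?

Add three GFP vectors, two carrying established seed-acting shRNAs that reduce fitness and one carrying a scrambled hairpin. Match the circular RNA's backbone, sorting and two-week schedule as closely as you can, and measure expression in both backgrounds. Within each genotype, track the ratio of green to unlabeled cells, normalized to the starting ratio and then to the appropriate negative control.

These mixtures matter because Ago2 deletion can disable a synthetic siRNA's seed activity yet leave continuously expressed hairpins effective. Not every laboratory sees that split, so check by repeating the electroporation alongside.

Should the hairpin cells hold steady without Ago2 while the circular RNA cells disappear, you have evidence against seed-based RNAi. Should they also drop out, you have learned only that Ago2 is dispensable here, with RNAi neither excluded nor demonstrated. In that event, delete Ago1 and Ago3 as well and rerun every mixture. Measure Ago4 too, since it can rise and might sustain repression.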